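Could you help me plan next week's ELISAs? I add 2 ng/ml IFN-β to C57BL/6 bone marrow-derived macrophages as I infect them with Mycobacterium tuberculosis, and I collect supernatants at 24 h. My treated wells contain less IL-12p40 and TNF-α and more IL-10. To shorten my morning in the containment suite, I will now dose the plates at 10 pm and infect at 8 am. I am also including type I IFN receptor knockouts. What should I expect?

Your readings arise when interferon and bacteria arrive together, which favors suppression through IL-10. With a ten-hour head start, expect the opposite: IL-12p40 and, less strongly, TNF-α should exceed infection alone, although IL-10 still rises.

Evidence for this reversal is limited, so run evening and morning dosing side by side. Infect and harvest together, divide each concentration by its matched infection-only control, and confirm that morning dosing still suppresses.

Predict the knockouts separately. Without added IFN-γ, expect less IL-12p40, TNF-α and IL-10 than in wild-type cells.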